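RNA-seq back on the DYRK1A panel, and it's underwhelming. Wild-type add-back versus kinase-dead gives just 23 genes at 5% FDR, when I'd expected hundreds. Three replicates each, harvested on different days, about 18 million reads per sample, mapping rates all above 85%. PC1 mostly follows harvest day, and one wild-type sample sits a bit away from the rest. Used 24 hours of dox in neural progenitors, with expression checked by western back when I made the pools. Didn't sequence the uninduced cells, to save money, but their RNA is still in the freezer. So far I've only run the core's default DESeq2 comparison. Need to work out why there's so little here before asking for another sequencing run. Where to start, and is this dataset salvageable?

It's probably salvageable, and my best bet is that harvest day is masking the effect. If each day included both genotypes, rerun DESeq2 with design = ~ day + genotype, with day as a factor, since the core probably fitted genotype alone. If the genotypes were harvested on entirely separate days, no model can untangle them and you'll need new paired harvests. Your depth and mapping are fine.

Next, check induction, because pools can silence and your western is old. Compare DYRK1A counts across samples and inspect the mutated codon in IGV, which reveals both swaps and the mutant's share of transcripts. For the stray wild-type sample, check RNA integrity, gene body coverage and differentiation markers such as SOX2 and DCX. Drop it only for an identifiable technical fault, and report the analysis both ways.

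If the samples pass, the difference may really be small. Any remaining endogenous DYRK1A could blunt the contrast, both proteins may share scaffolding effects, or 24 hours may be too early. Some "kinase-dead" mutants also keep a little activity, which can be enough to make transcription look wild type. Look at the p-value histogram from the corrected model, where a peak near zero suggests real signal with limited power. Then run GSEA on all genes ranked by the Wald statistic, looking particularly at E2F and cell cycle targets, which can shift together without passing individually.

Before sequencing more, use the frozen uninduced RNA alongside the induced samples for qPCR of the transgene and five or six top hits. Little transgene increase means poor induction or leakiness, while hits that already differ without dox suggest leakiness or pool differences. Repeat the western too, as kinase-dead DYRK1A can be less stable. Your allele may well be inactive, but if that's untested, compare substrate phosphorylation with wild type and empty vector. If it's partly active, switch to a verified inactive allele, trying an aspartate mutant first.

If induction is good but the signal stays weak, pilot 24, 48 and 72 hours by qPCR. Then sequence five or six replicates at the best time, with both genotypes and their uninduced controls harvested together each day. Extra replicates will buy you more than deeper reads.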